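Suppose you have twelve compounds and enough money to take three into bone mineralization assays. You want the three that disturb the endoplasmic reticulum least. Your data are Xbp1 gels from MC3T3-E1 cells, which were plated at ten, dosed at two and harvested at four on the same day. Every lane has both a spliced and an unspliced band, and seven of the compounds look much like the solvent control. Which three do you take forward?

Most people would subtract the solvent lane and pick the three smallest remainders. But think about what that lane contains. These cells were harvested six hours after plating, when the splicing caused by passaging itself is at its height in MC3T3-E1. Subtraction works only if the compound's effect adds to that background, and it may not as splicing saturates. Some of your seven apparently harmless compounds could be weak stressors, and you would spend your money on them.

So postpone the choice and repeat the screen. Seed at least 24 hours before dosing, which lets the response die away, and keep the wells subconfluent on identical plastic. Don't bother replacing trypsin, because the splicing goes with attachment and spreading. Include 2 mM DTT for six hours as a positive control, and harvest compound and solvent wells together.

For each lane, divide the spliced signal by spliced plus unspliced. Check that the solvent value matches a culture left alone for two days, and wait longer if it is higher. Then rank your compounds across independent repeats.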